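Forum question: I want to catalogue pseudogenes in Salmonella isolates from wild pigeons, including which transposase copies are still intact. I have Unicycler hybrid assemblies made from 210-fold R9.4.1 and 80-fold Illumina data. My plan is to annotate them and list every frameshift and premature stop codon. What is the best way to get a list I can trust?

Best answer: Get the consensus right before you annotate, because one false indel can turn an intact gene into a pseudogene. Unicycler usually leaves tens of errors, and they are disproportionately common in repeats such as your transposase genes. Polishing with Illumina reads alone leaves around half of the total, probably because the reads cannot tell the copies apart.

Run a single round of medaka with the model corresponding to your basecaller. Feed its output into NextPolish with the short reads, ideally for four rounds, and annotate only that final sequence.

The second step is essential. Straight after medaka you will have errors by the thousand, mostly homopolymer indels, and an annotation would be littered with false frameshifts. NextPolish strips these out and typically leaves fewer than ten errors overall. Polypolish tends to leave fewer substitutions but more indels, which is the wrong trade for counting frameshifts.

Finally, view both read sets at each candidate pseudogene in a repeat or homopolymer. Be especially wary where Illumina depth dips, since an indel introduced by medaka can persist there.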